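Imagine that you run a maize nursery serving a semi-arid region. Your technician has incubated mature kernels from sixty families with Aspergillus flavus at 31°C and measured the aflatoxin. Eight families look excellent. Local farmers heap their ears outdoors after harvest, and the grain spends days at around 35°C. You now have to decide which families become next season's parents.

A specialist would notice the four degrees between the incubator and the heap. That gap hardly troubles the fungus, but it can leave a resistant kernel carrying as much toxin as a susceptible one. We have too little evidence to say which families will fail, so you screen again. Put living, unbroken kernels of all eight, with checks, at both temperatures at once, keeping other conditions alike. Write down each family's worse toxin average, and breed from those with the smallest. If every family fails hot, find more germplasm.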